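A standard double mutation in the scaffold protein TKS5 is meant to test whether lipid binding brings it to endosomes, the cell's sorting compartments. Recruitment vanishes, apparently settling the matter. But I read that one substitution disrupts association with a protein partner, and that this accounts for most of the effect.

My other reading concerns a yeast lipid pump. Changing its phosphorylated aspartate should give an inactive but otherwise matched control. Instead both subunits become scarce, possibly because they associate less well, though the cause is unproven. The common pattern is that an edit named for one effect has others.

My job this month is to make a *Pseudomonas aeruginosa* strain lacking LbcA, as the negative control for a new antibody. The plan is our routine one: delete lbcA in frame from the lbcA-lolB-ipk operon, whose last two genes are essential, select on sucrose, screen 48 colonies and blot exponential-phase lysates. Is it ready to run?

I'm calling this edit a loss of LbcA, just as the TKS5 mutant is called a loss of lipid binding. The counterpart of the protein contact, or the pump's abundance, is downstream expression, which may rely on sequence inside lbcA. A scarce pump can sometimes be made up for with more culture, but extra plates won't give me an inviable mutant. I could find only wild type and decide that no null control is possible.

The plan needs changing, because being in frame doesn't make this deletion harmless. The evidence covers just one strain, but there the in-frame allele isn't recoverable and an aacC1 replacement is, provided that it points with the operon. Support from its promoter is a plausible, untested explanation.

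I'll use that orientation, include the promoter, omit any terminator and spare lolB's translation signals. After counterselection with gentamicin present, I'll verify by PCR that neither vector nor intact lbcA remains, and I won't excise the marker.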